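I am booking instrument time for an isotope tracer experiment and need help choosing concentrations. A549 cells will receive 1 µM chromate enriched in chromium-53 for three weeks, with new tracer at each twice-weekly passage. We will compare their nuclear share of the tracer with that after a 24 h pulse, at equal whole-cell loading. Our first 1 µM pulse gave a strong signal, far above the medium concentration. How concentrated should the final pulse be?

Signals like yours arise because chromate enters through anion transporters and is reduced to Cr(III), which stays inside. A three-week reading also reflects repeated growth, splitting and feeding, so the first day's uptake cannot simply be projected forward. Passaged A549 cells can end up holding only about one third as much, even though they are redosed and grow less. An isotope label will not alter this.

Begin with a two-week tracer pilot, checking weekly for a plateau. Standardise density at harvest, medium volume and the delay after dosing. Express tracer per total cell volume, corrected for untreated background.

Next, multiply your 1 µM pulse dose by the ratio of plateau burden to pulse burden. The answer may be near 0.35 µM. Run pulses of 0.1, 0.2, 0.35, 0.5 and 1 µM at the pilot's density and interpolate, because the one-third figure is thinly supported and unexplained.

Finally, check whole-cell loading in sister cultures when you isolate nuclei. Sample early and late between feeds to detect swings, and assay spent medium for depletion.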